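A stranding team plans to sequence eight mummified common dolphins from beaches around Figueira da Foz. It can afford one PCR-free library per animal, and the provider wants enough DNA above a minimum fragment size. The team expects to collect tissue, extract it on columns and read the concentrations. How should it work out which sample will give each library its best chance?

Let an extract have concentration C and volume V, with a fraction F of its mass above the required size. Then:

Usable mass = C × V × F.

Ranking equal volumes by concentration assumes that F is constant. But cutting DNA lowers F without changing its mass, and concentration does not predict integrity in these carcasses. F must be measured by electrophoresis.

Skin gives higher C and better purity, whereas frozen muscle gives less fragmented DNA, though processing differences may contribute. More starting tissue may raise C, but concentrating an extract cannot raise F. It follows that the team should freeze ample muscle at −20 °C, keeping skin in 96% ethanol in reserve.

This step assumes that the long DNA is the dolphin's and that the advantage holds locally, since findings vary between labs. Verify both on a few animals by comparing frozen and ethanol-stored pieces of each tissue, digested equally long, by gel and long cetacean-specific PCR. Unless a rival amplifies better, submit each animal's most intact muscle extract that supplies enough mass.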